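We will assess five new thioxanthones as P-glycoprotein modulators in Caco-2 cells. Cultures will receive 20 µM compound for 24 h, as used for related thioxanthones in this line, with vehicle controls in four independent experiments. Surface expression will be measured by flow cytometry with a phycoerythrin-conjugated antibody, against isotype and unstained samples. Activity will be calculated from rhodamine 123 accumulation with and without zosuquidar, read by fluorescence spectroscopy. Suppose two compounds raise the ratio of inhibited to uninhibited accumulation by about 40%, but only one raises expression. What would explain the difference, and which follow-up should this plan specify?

The rhodamine ratio method assumes intact, energised cells, selective inhibition of the pump, and fluorescence that comes from the dye. Caco-2 cells express functional P-glycoprotein and zosuquidar is suitably selective, so the question is whether the new compounds undermine the other assumptions.

Toxicity is one possibility, since tolerance of related thioxanthones does not guarantee tolerance of these. However, leaky or ATP-depleted cells pump poorly, which moves the ratio towards one. Cell loss, or reduced mitochondrial uptake of dye, affects both arms and largely cancels. Injury would have to favour the inhibited arm by 40%, which is unlikely at an exposure already used for this class in this line.

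Thioxanthones can also fluoresce. Yet a background added equally to both arms would shrink the ratio. Raising it would require a signal that both rivalled bright rhodamine 123 and depended on zosuquidar. In cytometry, unstained and isotype samples from each treatment would reveal any contribution. Neither concern is therefore a good explanation for the pattern.

The likeliest reading is that one compound induces P-glycoprotein, increasing efflux through more surface pumps, while the other activates pumps already present, probably through retained compound that enhances transport. Abundance and transport rate per pump are separate quantities, so the results are compatible, and the inducer may activate as well.

The plan should specify an acute test in previously untreated cells, with each compound present only during a rhodamine assay of roughly 45 to 60 minutes, with and without zosuquidar and alongside compound-only blanks. An activator should raise the ratio within that time, whereas a pure inducer should not. A vanadate-sensitive ATPase assay on P-glycoprotein membranes would support direct interaction, although ordinary substrates also stimulate it. An immunoblot or ABCB1 mRNA measurement would confirm induction, and a parallel viability reading would document tolerance.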